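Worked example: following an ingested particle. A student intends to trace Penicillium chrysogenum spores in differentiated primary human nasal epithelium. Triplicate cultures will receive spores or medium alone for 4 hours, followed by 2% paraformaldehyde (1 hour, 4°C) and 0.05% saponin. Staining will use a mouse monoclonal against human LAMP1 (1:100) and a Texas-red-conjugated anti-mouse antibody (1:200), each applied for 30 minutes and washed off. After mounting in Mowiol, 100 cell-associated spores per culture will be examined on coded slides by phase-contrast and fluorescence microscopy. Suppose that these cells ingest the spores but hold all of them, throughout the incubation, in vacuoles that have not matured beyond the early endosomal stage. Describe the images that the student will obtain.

Your stain marks late endosomes and lysosomes. Early phagosomes carry little LAMP1, so vacuoles held at that stage should not be outlined, while the cells' other compartments should stain normally.

Could the spores look positive anyway? Fungal walls can autofluoresce or bind antibody weakly, and neighbouring lysosomes can overlap a spore in a thick epithelium. To mislead you, these would have to produce a continuous rim comparable in brightness to the lysosomes. A faint glow or a few adjacent dots is much more likely. Saponin permeabilisation is also reversible, so keep it in the antibody solutions as usual. Poor access would be obvious because the ordinary lysosomal staining would disappear too.

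The student should therefore see refractile, round to oval spores, roughly 3–4 µm across, by phase contrast. Fluorescence will show red cytoplasmic puncta, often concentrated near the nucleus, but essentially none of the 100 spores per culture will have a distinct red ring. Medium-only cultures will show similar puncta without spores. Ingested spores will look much like those attached to the surface, so these images alone would establish neither ingestion nor early arrest. That would take an inside/outside stain and an early marker such as EEA1.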